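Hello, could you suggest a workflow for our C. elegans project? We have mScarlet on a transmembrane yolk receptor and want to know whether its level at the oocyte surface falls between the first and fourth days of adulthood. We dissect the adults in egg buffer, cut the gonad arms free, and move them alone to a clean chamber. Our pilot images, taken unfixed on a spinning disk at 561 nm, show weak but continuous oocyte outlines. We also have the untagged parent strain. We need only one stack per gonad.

Keep imaging the gonads fresh and unfixed. In intact adults, autofluorescent gut granules can obscure a weak red reporter, and brief fixation in 95°C water is then useful because it nearly eliminates that signal while generally sparing membrane-anchored tags. You transfer the gonads alone, so the intestine and its granules never reach the chamber. Heat has nothing to fix in that respect, and the standard workflow applies.

1. Stagger synchronized cultures so that both ages are ready on the same day. Grow tagged and untagged animals under the same conditions, and keep the supply of sperm in mind, since older hermaphrodites run out and their oocytes arrest.
2. Dissect a few animals at a time, and keep the interval before imaging short and consistent. Support the coverslip so that it does not flatten the tissue.
3. Exclude torn or swollen gonads using transmitted light, before you look at their fluorescence.
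4. Choose a laser power and exposure that leave the brightest sample unsaturated. Hold these constant, and alternate between age groups during the session.
5. Take a stack through the proximal oocytes. Use the same oocyte position in every gonad, and select its middle section.
6. With the file names coded, trace the cell surface using a line of constant width and record the mean intensity. Trace the equivalent boundary in untagged gonads from the transmitted light image.
7. Calculate the corrected signal as the tagged surface mean minus the average surface mean of untagged gonads of the same age. This accounts for camera offset and the oocytes' own faint background.
8. Use one gonad per animal, and repeat the experiment with independently grown cultures. Report the ratio of day-four to day-one corrected signal with a confidence interval that accounts for those repeats.

A ratio reliably below one would support a fall in surface receptor with age.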